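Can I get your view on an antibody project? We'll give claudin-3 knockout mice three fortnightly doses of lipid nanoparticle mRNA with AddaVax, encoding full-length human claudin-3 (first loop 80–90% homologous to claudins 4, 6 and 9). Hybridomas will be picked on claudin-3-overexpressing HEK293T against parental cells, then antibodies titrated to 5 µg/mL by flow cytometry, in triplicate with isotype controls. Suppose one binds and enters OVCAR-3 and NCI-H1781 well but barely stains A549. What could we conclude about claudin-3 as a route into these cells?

I picture the antibody arriving at an OVCAR-3 cell and meeting claudin-3 loops among similar ones, notably claudins 4 and 6. Could it bind those instead? Neither the parental HEK293T screen nor an isotype control excludes that, and A549 may differ in several claudins. But its B cell matured in a mouse that lacked claudin-3 while retaining claudins 4, 6 and 9. Tolerance should disfavour shared epitopes and favour those peculiar to claudin-3. Cross-reactivity remains possible, but to overturn my reading, a relative would have to carry much of the uptake of an antibody selected for claudin-3 binding. I think that is the less likely outcome.

Next I follow the cell. Detachment for flow cytometry opens its junctions and exposes claudins. During cold staining, endocytosis largely stops; on warming, membrane turnover resumes and carries bound antibody inward over minutes to hours. That entry is real, provided the readout separates internal from surface antibody, but freshly detached cells could overstate its rate in an intact epithelium. I would not expect attachment to abolish it, since carcinoma cells commonly display claudin-3 outside junctions.

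I would conclude that claudin-3 is probably an accessible, internalising route into OVCAR-3 and NCI-H1781, and that A549 displays little accessible claudin-3. Before calling the antibody exclusive to that route, I would test cells expressing claudins 4, 6 and 9 individually and check that claudin-3 knockout removes binding and uptake. Entry most likely means endosomal uptake, so delivery of an active payload would be a separate question.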